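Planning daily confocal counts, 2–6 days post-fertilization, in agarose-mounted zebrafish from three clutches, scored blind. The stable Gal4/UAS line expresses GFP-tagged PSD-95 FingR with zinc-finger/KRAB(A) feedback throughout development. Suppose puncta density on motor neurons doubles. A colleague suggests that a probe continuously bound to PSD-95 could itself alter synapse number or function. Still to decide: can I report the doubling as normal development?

Your colleague's concern is reasonable, since a probe present while synapses form could stabilise PSD-95 or obstruct its partners. This FingR was developed in mammalian neurons, where it labels endogenous PSD-95 without the synaptic enlargement caused by overexpressing the scaffold itself. That relies on a recognisable target, binding that spares the important interactions, and little excess probe. PSD-95 is well conserved in zebrafish, and the FingR binds the SH3-GK region, leaving the PDZ domains that anchor receptor complexes free. It adds no extra scaffold, and your fish carry it at every age. To manufacture a doubling, it would have to drive large, progressive synapse formation. Subtle effects on turnover are possible, but one that large is unlikely.

The less certain transfer is the feedback, because KRAB repression depends on host corepressors and may be weaker in fish. If probe levels climbed with age, previously dim puncta could become countable. However, about half the final puncta would have to have been missed at day 2 to explain your result, and excess probe tends to raise diffuse background and hide puncta, which would understate the rise. Your existing images can show whether this matters: compare shaft background and punctum brightness across ages, and see whether the increase survives a reasonable range of detection thresholds.

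Meanwhile, substantial synapse addition is expected over these days, as the animals progress from hatching to sustained beat-and-glide swimming and feeding. A doubling fits that biology well.

So yes, you can report it as a developmental increase, worded as a doubling of PSD-95 FingR puncta density on motor neurons from 2 to 6 days. State whether density is per length or per area, and describe the puncta as markers of excitatory postsynaptic sites, since counts do not measure function. Continuous binding is no reason to withhold that conclusion.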